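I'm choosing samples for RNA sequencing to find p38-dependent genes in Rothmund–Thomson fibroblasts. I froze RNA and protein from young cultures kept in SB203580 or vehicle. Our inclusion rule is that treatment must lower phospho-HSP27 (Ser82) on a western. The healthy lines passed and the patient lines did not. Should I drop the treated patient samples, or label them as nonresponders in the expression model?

Do neither yet, because your rule may reject properly inhibited samples. These patient cells can keep Ser82 phosphorylated while p38 is blocked, probably through other kinases. Blot your frozen protein for total MK2, p38's direct substrate, resolving 45–50 kDa well. Include a pair as inhibited if vehicle shows a doublet and treatment leaves only the lower band, whatever HSP27 does. A persisting upper, activated band means checking the dosing, and no vehicle doublet means no verdict. Evidence covers few strains, so check every line before assigning labels.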